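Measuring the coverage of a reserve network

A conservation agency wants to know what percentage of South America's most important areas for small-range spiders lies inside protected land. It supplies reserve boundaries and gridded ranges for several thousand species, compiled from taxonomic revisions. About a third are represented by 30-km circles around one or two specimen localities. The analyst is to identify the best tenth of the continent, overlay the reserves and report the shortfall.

A species collected only once usually lives well beyond the circle drawn around its record. Weighting it by inverse range area, 1/A, therefore piles exaggerated rarity onto the collecting site. Since collectors often work in reserves, the overlay may then overstate protection.

Correct the weights before calculating coverage. Give every species 1/(A + c), beginning with c = 60,000 km², and total the weights in equal-area cells. The constant is about twenty circle areas because it must reach the range sizes these spiders might really have. A minimum area of one or two circles achieves little.

Draw the top tenth at c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Use the first value at which isolated collecting spots mostly disappear while well-established small centers survive. This is a visual judgment, and the starting value is unvalidated; poorly dispersing groups may need less.

Only then overlay the reserves. Report how coverage varies with c, and flag centers that coincide with peaks in smoothed record density.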